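Dear colleague,

A plant virologist would naturally assume that deep sequencing of small RNAs cannot miss a widespread infection. It can, because the plant must first chop viral RNA into those pieces, and persistent infections possibly provoke little chopping.

An NMR specialist may similarly dismiss part of a sugar that shows no contact signal with a protein. Yet its lines may have broadened beyond detection, probably through exchange on and off the protein. Both measurements demand something extra.

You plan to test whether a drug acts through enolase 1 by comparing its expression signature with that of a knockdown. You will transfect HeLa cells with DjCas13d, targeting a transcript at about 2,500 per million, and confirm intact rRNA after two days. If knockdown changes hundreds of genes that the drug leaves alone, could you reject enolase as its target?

Your specificity check also needs a further event, so its silence can conceal real activity. Bystander cutting matches the infection or contact, while visible rRNA damage matches the chopping or sharp lines. Nuclease effects could swell the knockdown signature and make you discard the right target.

Against abundant transcripts, DjCas13d can shift hundreds of genes without marking rRNA. Use hfCas13d, which usually depletes similarly with far fewer changes, even if you lose a few points of knockdown. Since labs' results conflict, check that an untargeted fluorescent reporter holds steady between targeting and non-targeting guides at 24 to 48 hours, and confirm the decisive differences without Cas13.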